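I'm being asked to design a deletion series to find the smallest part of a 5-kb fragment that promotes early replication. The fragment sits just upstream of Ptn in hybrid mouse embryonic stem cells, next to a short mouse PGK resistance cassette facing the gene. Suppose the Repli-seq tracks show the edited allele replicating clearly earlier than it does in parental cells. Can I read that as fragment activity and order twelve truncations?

I can't yet, because mouse PGK can advance this domain unaided. Every truncation might look active simply because each retains the marker.

I need two independent cassette-only clones at the same site, compared with parental cells by early/late Repli-seq. If they don't shift, they become my baseline. If they do, I'll first try excision or a short, terminated human PGK cassette, which causes no detectable advance here, and retest. I'll order the truncations only once the full fragment advances timing beyond its matched control.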